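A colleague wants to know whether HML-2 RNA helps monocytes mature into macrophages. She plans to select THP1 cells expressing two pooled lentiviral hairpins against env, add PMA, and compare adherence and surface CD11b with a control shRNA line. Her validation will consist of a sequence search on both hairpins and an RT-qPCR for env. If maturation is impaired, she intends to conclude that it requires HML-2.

The validation would show that HML-2 went down, but would leave open what went down with it. In THP1 cells, at least one env hairpin pair also lowers the endogenous retrovirus families HERV9NC, HERVK3 and HERV4, despite passing a search that tolerates one mismatch. Her search cannot settle whether her pair does likewise.

She should use her validation cDNA to assay about five other expressed families, some distant from HML-2, and add PMA-treated samples. The comparison needs three biological replicates of knockdown and control, primers unable to amplify HML-2, and reactions without reverse transcriptase to reveal genomic DNA.

If the confidence intervals rule out a meaningful decrease, she can describe the knockdown as specific among those families. If any family drops, she should test the hairpins singly and replace one that causes the drop when an equally effective one does not. While the drop persists, impaired maturation belongs to a knockdown of several families and cannot be pinned on HML-2 alone.

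I recommend running this panel before she books the flow cytometer.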